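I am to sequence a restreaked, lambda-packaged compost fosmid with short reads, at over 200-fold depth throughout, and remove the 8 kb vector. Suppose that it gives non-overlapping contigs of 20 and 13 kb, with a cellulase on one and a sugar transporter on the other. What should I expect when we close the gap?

Most people would fear thin coverage, but that depth makes it unlikely. What bothers me is that I am counting one object as one piece of source material. When a method can't resolve joined units, it reports too few and credits each with too much. Grouping neurons by their responses can likewise undercount the variables they encode, probably in part because similar groups merge.

My object is the clone, so I could be crediting one fragment with two organisms' genes.

The gap may contain a whole vector. Ligation can make a circle of vector, insert, vector, insert, whose identical backbones collapse in assembly and then get trimmed away. My normal 33 kb total is no comfort, since two backbones make 49 kb, within lambda's roughly 38 to 52 kb. I can't predict which structure I have. Before calling the genes linked, I'll assemble long reads with vector retained, requiring reads that cross each backbone into unique sequence on both sides.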